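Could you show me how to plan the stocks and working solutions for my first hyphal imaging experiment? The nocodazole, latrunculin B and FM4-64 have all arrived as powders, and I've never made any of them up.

Make all three stocks in anhydrous DMSO, then dilute into medium on the day.

1. Dissolve 1 mg nocodazole in 100 µL for 33 mM, warming gently if needed. Try twofold steps from about 30 to 350 µM (0.9 to 10.5 µL per mL), watching for crystals. Clearing microtubule bundles within minutes can take the top dose in Podospora. That may not hold everywhere, so use the lowest dose that clears labelled tubulin.
2. Dissolve 1 mg latrunculin B in 253 µL for 10 mM. Start at 10 µM (1 µL per mL).
3. Dissolve 100 µg FM4-64 in 82 µL for 2 mM. Use 5 µM (2.5 µL per mL).

Scale to your vial sizes. Wearing gloves, spin the powders down and dissolve them in their vials, then freeze small aliquots in the dark at −20 °C.

Match DMSO in every sample, including controls, keeping it low (1.3% at most, with dye). Sensitivity varies between fungi, so also try threefold higher and lower latrunculin doses.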